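Someone mapping chromosome contacts would expect thick tissue sections to be the safe choice, since they survive handling. But the enzyme MboI cuts their DNA poorly, even where a smaller nuclease succeeds, possibly because it diffuses less readily through fixed tissue.

Embryologists likewise trust an RNA probe that lights up a whole mouse embryo's limbs. It can still miss faint expression in the dense jaw that sections reveal, perhaps through poor penetration. Each time, an easier success is taken as proof of access.

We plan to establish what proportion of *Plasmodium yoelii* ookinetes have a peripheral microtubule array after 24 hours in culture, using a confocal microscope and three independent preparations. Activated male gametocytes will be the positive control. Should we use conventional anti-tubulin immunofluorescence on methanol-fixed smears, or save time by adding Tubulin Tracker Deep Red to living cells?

The control is a different cell from the subject, so it may glow while the subject shuts the probe out. The males resemble the limb, and the ookinetes may resemble the jaw or thick section. In *P. berghei*, males take up this dye while intact 24-hour ookinetes can exclude it, hiding their arrays. Reports are mixed even there, so undercounting in *P. yoelii* is a suspicion to test.

1. Use the fixed smears for the count, since methanol also permeabilizes.
2. Before adopting the dye, split an unfixed culture. Give half 250 µg/mL lysophosphatidylcholine for 2 minutes, the *P. berghei* treatment, and wash.
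3. Stain both halves at 1:2000 for 45 minutes at room temperature. Peripheral signal appearing only after treatment would indicate exclusion.
4. Compare the labeled fraction with the smears. Treatment reveals only some *P. berghei* arrays, so never score a dark unfixed cell as lacking one.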